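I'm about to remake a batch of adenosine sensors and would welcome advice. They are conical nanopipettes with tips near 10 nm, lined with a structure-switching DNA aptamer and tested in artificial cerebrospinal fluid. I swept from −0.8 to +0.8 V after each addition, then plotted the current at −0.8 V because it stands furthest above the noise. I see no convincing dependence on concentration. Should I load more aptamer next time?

Keep the batch until you have examined the positive half of those sweeps. Working sensors can look flat at negative bias.

Switching changes both the coating's charge density and, probably, how easily ions pass through it. A shrinking layer boosts the high current through stronger rectification but reduces it through slower transport. On the low-current side, both changes reduce the current. A swelling layer does the reverse, again with little net effect on the high side.

Start by calculating r = log10(|I(+0.5 V)|/|I(−0.5 V)|) for your blank, with the inner electrode referenced to the bath. A value around −0.5 suggests that the coating took.

Next, replot the titration as percentage change from the blank at +0.5 V. Look for something on the order of 10%. Contraction lowers this current and makes r more negative, while expansion does the opposite.

The explanation has been tested on few aptamers, so establish your construct's direction by quartz crystal microbalance and confirm that scrambled DNA gives no response. If both branches are flat, check the tip diameter and concentration range before changing the loading.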